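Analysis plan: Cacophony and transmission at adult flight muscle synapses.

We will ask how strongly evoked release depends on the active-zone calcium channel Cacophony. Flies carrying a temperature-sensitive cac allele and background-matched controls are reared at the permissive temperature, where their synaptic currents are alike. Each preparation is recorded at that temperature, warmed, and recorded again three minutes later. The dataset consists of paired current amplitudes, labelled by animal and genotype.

Days of RNAi against an active-zone gene can deplete its partners nearly as much as targeting them directly. Rbp RNAi, for example, can halve unc-13 mRNA and reduce cac and Rim, so such experiments need partners as primary readouts. Here, each synapse is compared with itself three minutes earlier, which is too soon for altered expression to matter.

We will therefore use the standard analysis without a partner panel. We will divide warm by baseline amplitude for each animal, compare these ratios between genotypes to account for warming itself, and report the difference with its confidence interval.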